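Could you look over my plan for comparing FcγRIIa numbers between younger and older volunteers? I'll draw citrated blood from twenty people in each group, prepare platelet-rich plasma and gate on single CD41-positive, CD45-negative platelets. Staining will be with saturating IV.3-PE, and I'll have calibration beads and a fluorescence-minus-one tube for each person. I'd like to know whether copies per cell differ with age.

Your plan works as written. Saturating IV.3 can overcount FcγRIIa on cells that carry FcγRIIb, which it binds on B cells. For such cells I would pre-block with unlabeled 2B6 N297Q and, as labs report different results, have you compare staining with and without it. You are gating platelets, however, and they lack FcγRIIb, so the blocker would have nothing to cover. Confirm by titration that IV.3 is saturating, subtract each person's background and convert to copies with the beads. Then compare the age groups using IV.3 without 2B6.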